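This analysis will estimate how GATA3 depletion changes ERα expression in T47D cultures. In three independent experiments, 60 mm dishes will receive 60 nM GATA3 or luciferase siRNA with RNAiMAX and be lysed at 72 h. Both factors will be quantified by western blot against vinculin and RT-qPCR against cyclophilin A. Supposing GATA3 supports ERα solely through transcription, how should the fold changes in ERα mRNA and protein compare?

If translation per message and protein degradation are unchanged, ERα protein settles at a level proportional to its mRNA. Timing could spoil that, but ERα turns over within hours in ordinary oestrogen-containing medium. With knockdown established in the first day or two, its half-life would need to be roughly a day or more to leave a large lag at 72 h.

Your dishes may also mix well-depleted cells with cells that escaped transfection. However, both assays average over the same mixture, so this largely cancels. If 80% of cells lost 75% of their ERα message and the rest lost none, both readouts would be 0.4 of control. That understates the response in depleted cells, but you are asking about cultures.

The references do not automatically cancel, since protein is measured against vinculin and mRNA against cyclophilin A. Luciferase siRNA matches the transfection stress, but not changes in growth or adhesion caused by GATA3 loss. Still, a spurious twofold mismatch would require these abundant references to diverge twofold, and modest drift is much likelier. A total-protein stain and cyclophilin Ct values at equal RNA input would show it.

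You should therefore expect ERα mRNA and protein to fall by about the same factor, within western blot precision. If mRNA drops to 40% of control, protein should be near 40%, perhaps slightly higher from residual lag. That agreement would fit purely transcriptional support, although it would not exclude an effect on mRNA stability.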